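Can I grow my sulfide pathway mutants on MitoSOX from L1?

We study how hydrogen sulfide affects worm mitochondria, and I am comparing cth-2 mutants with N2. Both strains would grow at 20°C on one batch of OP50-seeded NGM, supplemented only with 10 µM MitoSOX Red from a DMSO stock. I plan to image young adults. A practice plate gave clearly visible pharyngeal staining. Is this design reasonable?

Best answer: Yes, go ahead with continuous staining.

The time to worry about this design is when a test compound sits in the agar alongside the probe. The sulfide donor sodium GYY4137, for instance, can quench MitoSOX there, making worms look almost free of superoxide. People using it should treat first and stain afterward, and should test their mixture without animals.

Your manipulation is genetic, though, and your only additives are the dye and its solvent. Both strains get the same probe supply. You have no donor to wash away or test for compatibility, so an extra staining transfer would just add handling.

Keep the plates dark, and match the animals by developmental stage. Move young adults to seeded plates without dye for an hour to empty the gut, then photograph them with identical exposure and gain. Measure the terminal bulb on unadjusted files, with unstained worms of each genotype for background.

If the strains differ, the normal follow-ups apply. Measure membrane potential, since it affects loading, and seek agreement from a second redox assay.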